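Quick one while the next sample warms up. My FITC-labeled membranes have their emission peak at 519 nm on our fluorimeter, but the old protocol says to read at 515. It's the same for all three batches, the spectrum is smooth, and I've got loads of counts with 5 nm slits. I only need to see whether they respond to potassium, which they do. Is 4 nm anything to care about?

No, 4 nm is nothing to worry about. A peak at 519 nm is normal for protein-bound FITC, and fluorimeters often differ by that much. The emission band is broad, so reading at 515 costs you only a few percent of your counts.

Stay at 515 nm to match the protocol, or keep 519 if you've already started there. Use the same setting throughout, note the peak in your notebook, and run the next sample.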